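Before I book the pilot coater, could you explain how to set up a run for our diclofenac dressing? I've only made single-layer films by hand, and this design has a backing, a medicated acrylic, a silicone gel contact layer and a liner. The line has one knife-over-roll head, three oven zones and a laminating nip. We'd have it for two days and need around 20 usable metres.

With one head you need two passes, so run acrylic on day one and silicone on day two. Cure the gel directly on the acrylic, because separately cured, laminated gel can detach on removal. Before booking, confirm on the bench that your gel cures and anchors on the medicated acrylic, since diclofenac, especially its amine salts, may inhibit platinum catalysts.

1. Bring enough for about 60 metres, plus threading leader. At 300 mm wide and 50 g/m² dry, that is 2.3 kg of 40% solids mix, plus trough hold-up.
2. Coat acrylic onto liner, starting with a 200 to 250 µm gap and zones at 45, 65 and 85 °C. Allow six to ten minutes' residence, so speed is oven length divided by that time.
3. Check dryness and coat weight at both edges and the centre, aiming for an even film with under 1% residual solvent so the gel cures properly. Then laminate the backing at the nip and wind up 40 good metres.
4. Clean thoroughly. Next day, strip the liner and coat degassed gel onto the acrylic, mixing batches within its pot life. Start at 150 to 200 g/m², since 100 can be borderline for cure and anchorage.
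5. Cure at your bench-proven conditions, nip on low-density polyethylene or fluorosilicone liner and wind loosely. Sample the start, middle and end for assay, residual solvent, release and peel.

If the bench test shows inhibition, first try longer drying, thicker gel and a hotter cure. As a last resort, coat and cure the gel on fluorosilicone liner and bring in the acrylic at the nip, but only if bench samples peel off skin without leaving gel. Ask the operator whether the line can rewind stripped liner, because both routes need that.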